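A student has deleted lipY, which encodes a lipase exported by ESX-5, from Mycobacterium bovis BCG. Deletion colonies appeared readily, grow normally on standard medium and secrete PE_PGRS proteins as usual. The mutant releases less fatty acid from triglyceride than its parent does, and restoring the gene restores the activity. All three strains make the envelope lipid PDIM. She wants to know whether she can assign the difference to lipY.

Most people would first compare parent, mutant and complemented strain directly. Whether that suffices follows from how the colonies arose. Deleting an essential ESX-5 core gene favors survivors with leaky outer membranes, sometimes with PDIM intact, so those mutants need ampicillin sensitivity testing. LipY, however, is dispensable cargo, and the secretion machinery still works. Cells needed no leak to survive this deletion, so isolation did not select for one. The ordinary comparison therefore holds. Activity falls with deletion and returns with complementation, and she can attribute the difference to lipY.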